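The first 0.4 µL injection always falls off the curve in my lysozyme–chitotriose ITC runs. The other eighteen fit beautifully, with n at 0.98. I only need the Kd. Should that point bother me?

No. Exclude that point and fit the other eighteen. The first injection is routinely low because titrant diffuses from the syringe tip during equilibration, and slack in the plunger drive can reduce the volume delivered. The method makes it only 0.4 µL precisely so that you can discard it.

Remove it from the fit but leave it in the injection schedule, so that the software still counts the ligand added. The error in that small volume has a negligible effect on Kd, and an n of 0.98 suggests that your concentrations are sound, provided you let it float.

Before quoting the number, I'd check three things that matter more:

- Account for the heat of dilution. Titrate chitotriose into the same buffer with the same settings and subtract the result, or fit a constant offset if the curve gets close to saturation.
- Make sure the titration goes far enough. This interaction usually has a Kd of roughly 5 to 10 µM, depending on conditions, so 100 to 200 µM lysozyme with ten to fifteen times that concentration in the syringe should define it well.
- Report the mean and standard deviation of about three runs, along with the temperature, pH and buffer. The error from a single fit usually understates the real uncertainty, and any error in the syringe concentration carries straight into Kd.

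If the second injection ever starts coming out low too, move the plunger down slightly after filling and before putting the syringe into the cell, which takes up the slack. Your existing runs don't need repeating on account of the first point, and your methods can simply say, "An initial 0.4 µL injection was excluded from the analysis."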